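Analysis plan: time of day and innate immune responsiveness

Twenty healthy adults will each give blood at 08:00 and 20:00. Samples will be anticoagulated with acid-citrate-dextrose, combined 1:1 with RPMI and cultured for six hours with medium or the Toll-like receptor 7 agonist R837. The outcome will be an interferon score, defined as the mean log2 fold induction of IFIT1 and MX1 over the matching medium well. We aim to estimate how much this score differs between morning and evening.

A hasty report could call two absent responses "no effect of time of day" if its stimulus induced no interferon. That risk arises with the oligonucleotides CpG-C and ORN-8L, which give an interferon signature in isolated mononuclear cells but mainly inflammatory genes in six-hour cultures of healthy citrate-dextrose blood. Laboratories disagree on this, so oligonucleotide studies need their own pilot.

Our stimulus is the small molecule R837, which does induce interferon genes in this assay. We will therefore proceed directly, subtracting each participant's morning score from the evening score and reporting the mean difference with its paired 95% confidence interval.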